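A chemist grafting polymer onto dissolved cellulose would assume that whatever survives washing is attached. But I read that with a crosslinker present, separate polymer particles form and get trapped when water precipitates the cellulose. Infrared then counts them as graft.

The reading on mouse cheek tumors made a similar point. Calipers close on muscle as well as tumor, so an almost healthy cheek earns a respectable volume, however often it is measured. Both methods name a total after one ingredient.

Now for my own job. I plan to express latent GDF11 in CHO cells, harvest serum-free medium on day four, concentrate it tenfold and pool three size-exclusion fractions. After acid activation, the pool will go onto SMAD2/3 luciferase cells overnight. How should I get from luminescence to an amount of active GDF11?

My reporter gives a total too, since it also answers to TGFβ and activins. Host proteins accompany my complex as the particles accompany cellulose, and the reporter is no choosier than calipers. Acid can raise activity in HEK293T preparations with no expressed ligand, possibly from latent TGFβ. For CHO I can only suspect an overestimate, but an untreated aliquot, a dilution series and a standard curve could all miss it.

I can't spin out soluble proteins like those particles, so I'll use GASP1, which selectively blocks GDF8 and GDF11. I'll hold the pool and an identically purified empty-vector mock at pH 2.5 for an hour, neutralize, and assay non-saturating dilutions with and without 100 nM GASP1. After converting responses on a mature GDF11 curve, I'll report only the blocked portion. The remainder should resemble the mock. Finally, I'll confirm without acid, on reporter cells expressing the activating protease TLL2.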